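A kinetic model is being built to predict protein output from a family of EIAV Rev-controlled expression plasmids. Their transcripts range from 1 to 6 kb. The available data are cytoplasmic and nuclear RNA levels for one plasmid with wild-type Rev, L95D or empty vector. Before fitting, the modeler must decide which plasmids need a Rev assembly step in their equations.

First replace the L95D data with measurements using L95D carrying a C-terminal SV40 nuclear localization signal (NLS), or E109K. The reason follows from how the signal arises.

For cytoplasmic RNA level C at a given Rev dose, define relative activity:

A = (C_mutant − C_noRev) / (C_wildtype − C_noRev).

Rev must enter the nucleus and then support export. As a rough model, A = N × M, where N represents nuclear availability and M represents the transcript's tolerance of impaired assembly.

Plain L95D mislocalizes, pushing N toward zero. A then vanishes regardless of M. Adding the NLS partly restores N without repairing assembly. E109K keeps N near one, although residual assembly can mask dependence.

A short, tolerant control has M near one. If N is shared, then:

M_reporter ≈ A_reporter / A_short.

Values clearly below one across doses support including an assembly step. This factorization is only a guide, so verify localization and self-association, and inspect nuclear and total RNA too. Because M tends to fall as transcripts lengthen, estimate it separately for every plasmid.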